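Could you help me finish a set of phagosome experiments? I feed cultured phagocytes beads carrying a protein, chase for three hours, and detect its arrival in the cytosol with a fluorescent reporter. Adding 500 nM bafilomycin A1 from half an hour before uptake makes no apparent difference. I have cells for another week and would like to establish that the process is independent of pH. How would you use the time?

Most people would repeat that comparison and declare independence, but your dose may leave a slight pH drop that still triggers escape. So far, you can claim at most that strong acidification is unnecessary. Experience differs among groups, so test your own system.

Begin with matched pHrodo beads coated in ovalbumin, including untreated cultures. Across the three hours, exclude surface beads by antibody staining on ice and promptly read the cells alive and cold. Divide the rise from baseline under drug by the rise under vehicle. This estimates the remaining response, although it is not a pH.

Then run escape with vehicle, bafilomycin and ammonium chloride in parallel. Use just enough base to keep pHrodo flat, never wash it out, and verify that it spares the reporter. Dilute the cargo at fixed total protein to learn what loss you could see in single-bead cells.

Persistence under both agents, with neutralisation confirmed, supports your claim within that limit. Inhibition by the base alone suggests that mild acidity matters, although swelling or altered trafficking could also explain it.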